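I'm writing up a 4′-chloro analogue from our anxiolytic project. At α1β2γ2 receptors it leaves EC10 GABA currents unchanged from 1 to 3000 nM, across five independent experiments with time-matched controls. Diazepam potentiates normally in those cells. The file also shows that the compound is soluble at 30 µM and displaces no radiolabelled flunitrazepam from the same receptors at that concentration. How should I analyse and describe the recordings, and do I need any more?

Unchanged currents can come from a compound that does not bind, one that binds silently, or one that potentiates through the classical benzodiazepine site while inhibiting elsewhere. That last possibility would ordinarily justify full curves in flumazenil, especially for a 4′-chloro analogue, to see whether currents drop below the GABA-plus-flumazenil baseline.

However, it requires the compound to occupy the classical site. Yours leaves flunitrazepam binding intact at ten times your highest recording concentration. There is no appreciable occupancy for flumazenil to block, and silent binding at that site is excluded for the same reason. You can finish with the recordings you have.

1. Calculate I(GABA + compound) / I(GABA) at each concentration and correct it against your time-matched controls.
2. Plot the means and confidence intervals across experiments, with diazepam alongside. Do not fit an EC50 to a flat line.
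3. Report no detectable modulation up to 3 µM, and give the binding result next to it.

Keep the claim to α1β2γ2 receptors and the conditions you tested.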